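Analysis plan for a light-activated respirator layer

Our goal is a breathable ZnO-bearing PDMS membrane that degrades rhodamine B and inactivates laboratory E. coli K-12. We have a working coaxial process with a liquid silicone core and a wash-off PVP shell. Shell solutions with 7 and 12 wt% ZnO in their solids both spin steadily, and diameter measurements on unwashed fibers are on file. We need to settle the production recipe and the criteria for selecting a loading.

Main decision. ZnO will be applied only to cured, washed fibers. Carrying it in the shell is simpler, but can yield a continuous film with almost no permeability, despite steady spinning and a final ZnO content near 1 wt%. The mechanism is uncertain. The existing diameters will not guide selection, because an intact shell conceals the condition of the core.

Preparation. We will collect particle-free fibers on mesh at 100 °C, hold them at 100 °C for 24 hours, and extract the PVP in three ethanol rinses. Supported mats will enter isropanol-compatible dishes containing 0.1–0.35 mg/mL ZnO in isopropanol, supplying 4, 9 or 14% of membrane mass. These doses stay well below 22%, where aggregation is expected. Bath volume is ZnO mass divided by concentration, so a 100 mg mat at 14% requires 40 mL at 0.35 mg/mL. Grafting will run for two hours under 365 nm light at 5 mW/cm², followed by rinsing and drying.

Primary outcome. Every finished membrane will be examined for fused fibers and tested at 100 Pa against a benchmark of about 80–180 L/(m²·s). Several particle-free mats will be spun alongside, since ordinary variation alone can put a mat outside that range. Fused samples will go no further, as a film could pass both activity assays while being impossible to breathe through.

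Loading selection. Dye loss and bacterial survival will be compared with UV-exposed controls lacking ZnO. We will adopt the lowest loading that is sufficiently active. Retention near 3 wt% may be too little, whereas retention near 7 wt% may bring useful activity with more scatter in airflow.

Filtration. Submicron capture will be measured independently on finished material. Alcohol rinses remove electrostatic charge, so we will allow for a single layer catching only about two thirds of such particles.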